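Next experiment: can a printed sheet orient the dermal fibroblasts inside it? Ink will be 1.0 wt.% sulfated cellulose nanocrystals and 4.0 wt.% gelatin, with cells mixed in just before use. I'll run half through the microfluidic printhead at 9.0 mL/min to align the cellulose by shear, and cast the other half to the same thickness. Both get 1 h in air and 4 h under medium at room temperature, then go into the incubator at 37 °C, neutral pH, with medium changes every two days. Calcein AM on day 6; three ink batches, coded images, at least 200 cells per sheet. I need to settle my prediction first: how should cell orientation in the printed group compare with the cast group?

I expect no lasting difference in orientation, and probably no intact sheets to image on day 6.

The question is whether the alignment can survive incubation long enough for cells to follow it. Nothing in this ink forms covalent crosslinks. Sulfated nanocrystals lack the aldehydes needed to bond to gelatin, so the room-temperature steps produce only a physical gel, which melts at roughly 30 °C. At 37 °C it will soften and disperse within minutes to hours. Salts may cause some nanocrystal aggregation, but 1 wt.% is unlikely to hold an aligned sheet together.

Once freed, the rods lose their orientation by Brownian rotation in seconds or less, whereas embedded fibroblasts need a day or more to elongate. Surviving cells from both groups will mostly settle on the dish and spread with no preference for the printing direction.

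I'll switch to aldehyde-modified nanocrystals or crosslink the gelatin with transglutaminase, then confirm that cell-free sheets remain intact and birefringent after six days at 37 °C before committing cells.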